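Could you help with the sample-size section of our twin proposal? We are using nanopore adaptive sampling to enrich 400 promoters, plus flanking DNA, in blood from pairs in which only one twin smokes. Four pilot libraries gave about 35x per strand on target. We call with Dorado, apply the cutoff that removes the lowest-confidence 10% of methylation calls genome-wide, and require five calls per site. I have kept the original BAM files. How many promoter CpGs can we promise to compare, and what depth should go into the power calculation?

Get both numbers by counting sites in your pilot. Multiplying 35x by 0.9 would suggest that almost everything survives, but low-confidence calls pile up at particular positions, probably because the caller finds them ambiguous in nearly every read. Enrichment gives you more reads of those same positions and may rescue few.

Until you have counted, allow for losing about a tenth of island CpGs on top of ordinary coverage gaps. That allowance has little evidence behind it and may differ with your model, chemistry or strand pooling. Here is what I would do.

1. Hold your genome-wide cutoff fixed across all targets. For every target CpG, tabulate total calls N and passing calls V, treating strands as you will in the twin comparison.

2. Compute count(N ≥ 5 and V < 5) divided by all sites in the category. Do this for islands, GC-content bins, and CpG-rich and CpG-poor promoters, divided at an observed-to-expected CpG ratio of 0.6. List sites with N < 5 separately. This table matters most to your proposal.

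3. Simulate power using the observed values of V. A paired comparison needs the site to survive in both twins.

4. Mark survivors whose (N − V)/N exceeds 0.10, and run the comparison with and without them. Chance alone will mark many, but the group can be less accurate.

5. If important promoters disappear, try a looser cutoff or a second caller. Good results from another caller would not establish that switching off your present filter is safe.

6. If any donors have bisulfite data, examine lost, marked and unmarked sites separately. Restricting the check to sites called by both methods conceals the loss.

The missing sites seem to be mainly unmethylated, so tell reviewers that promoter averages over the remaining sites may run high.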